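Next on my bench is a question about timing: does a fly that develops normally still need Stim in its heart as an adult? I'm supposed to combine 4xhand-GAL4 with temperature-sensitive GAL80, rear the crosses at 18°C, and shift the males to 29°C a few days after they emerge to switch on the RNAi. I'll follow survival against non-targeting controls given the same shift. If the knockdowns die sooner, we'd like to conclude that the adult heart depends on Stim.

I have to remember that this driver isn't confined to the heart. With lifelong Stim or Orai knockdown, it leaves many adults with blistered or torn wings, and carrying those wings causes much of the early death in males in vials at 25°C. Removing them cuts the deficit by more than half.

Adult-only knockdown is untested, so here I'll treat wing damage as something to look for. The likely cause is failure of the wing hearts, which wings need in order to mature. My RNAi starts after maturation, so I expect normal wings, in which case clipping is probably unnecessary. Looking costs little, and I can do it at eclosion and at each transfer. Should damage appear, I'll compare winged and clipped cohorts of both genotypes to see whether the deficit shrinks.

Even perfect wings wouldn't tell me which tissue is responsible. I'll build the matching tinC-GAL4 stock with GAL80 now, run both drivers with wings on provided they look normal, and require a deficit against each driver's own control before claiming that the adult heart needs Stim.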